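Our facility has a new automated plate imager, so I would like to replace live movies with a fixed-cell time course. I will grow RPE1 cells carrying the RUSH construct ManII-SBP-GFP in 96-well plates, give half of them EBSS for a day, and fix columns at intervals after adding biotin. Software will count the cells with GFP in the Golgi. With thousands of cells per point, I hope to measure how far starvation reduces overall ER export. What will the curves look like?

A fixed cell scores positive only once biotin has entered, the reporter has come off its hook, and enough of it has reached the Golgi. Your curves will combine those steps just as a movie does, however many cells you count.

Expect the starved curve to rise later, but don't read that shift as overall export. After a day in EBSS, this reporter stays delayed in RPE1 cells, whereas SLF-released ss-DsRed and endogenous ERGIC-53 run at about fed rates. The cause could be slower release or a real ManII-specific defect.

Spare wells are wasted on further RUSH cargoes, which share the trigger. Use them for FKBP-aggregated ss-DsRed, fixed at intervals after 50 µM SLF. In matched fed and starved dishes, follow SNAP-tagged endogenous ERGIC-53 accumulating at new peripheral sites. Include RUSH wells with much more biotin in both media, because a vanishing gap would show that release was limiting.

Report an overall reduction only if all three assays slow. If just the RUSH curve shifts, attribute it to that cargo or assay.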